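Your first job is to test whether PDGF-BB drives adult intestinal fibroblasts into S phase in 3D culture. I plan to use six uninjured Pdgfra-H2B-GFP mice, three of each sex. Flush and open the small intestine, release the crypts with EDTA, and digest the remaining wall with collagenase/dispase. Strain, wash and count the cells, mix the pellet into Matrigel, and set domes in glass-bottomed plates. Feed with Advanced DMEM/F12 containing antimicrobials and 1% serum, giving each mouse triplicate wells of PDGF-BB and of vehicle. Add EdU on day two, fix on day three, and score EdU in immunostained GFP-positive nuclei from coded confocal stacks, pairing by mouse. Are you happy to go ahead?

A crude digest of intestinal wall will contain smooth muscle, immune cells, endothelium and leftover epithelium. Scoring only GFP-positive nuclei largely deals with that mixture, and stable H2B-GFP should persist over three days. Neighbouring cells could relay part of the response, but the question does not require direct action. The reporter replaces one Pdgfra allele, yet PDGF-BB can signal through both the remaining alpha receptors and beta receptors, and each mouse serves as its own control.

Background stimulation from Matrigel and serum could narrow the difference between treatments. However, 1% serum is modest, both arms share the same matrix, and the vehicle wells measure that baseline. Copper in the EdU reaction can quench GFP fluorescence, which immunostaining already addresses. Labelling from day two to day three is also a sensible window for quiescent cells entering S phase.

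The more consequential question is whether the scored cells are really growing in 3D. Single cells can settle before a dome sets, and fibroblasts that reach the glass readily attach and spread. A rigid surface favours their proliferation and can make them more responsive to mitogens than cells in soft gel. PDGF-BB also promotes migration, so it could change how many reach that surface. These flat, easily imaged cells could then dominate the counts, particularly if formaldehyde fixation loosens the Matrigel and embedded cells wash away. Coding and pairing would not remove this bias, but the planned confocal stacks contain the information needed to do so.

It is reasonable to go ahead with one precaution: locate the glass in each stack and restrict the main score to nuclei within intact gel, clearly above any attached layer, using a cutoff fixed beforehand of roughly 20 to 30 micrometres. Some growth on glass is fairly likely, although its extent is uncertain, and the rest of the design appears sound.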